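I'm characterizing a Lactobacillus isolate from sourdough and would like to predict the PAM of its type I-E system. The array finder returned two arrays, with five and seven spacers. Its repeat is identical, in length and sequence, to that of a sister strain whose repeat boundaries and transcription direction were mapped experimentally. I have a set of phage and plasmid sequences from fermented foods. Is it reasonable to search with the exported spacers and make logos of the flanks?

Yes, use them as exported. The concern with small arrays is that a finder can report only part of the repeat and leave the rest on every spacer, which inflates mismatch counts and can hide the PAM within the apparent target. Your repeat matches an experimentally mapped one from end to end, so no piece is missing, and trimming would only remove real spacer bases.

Orient both arrays to agree with the sister strain, then run the search. Discard matches that fall in other CRISPR arrays, since their flanks are just repeats. Extend partial alignments over the complete spacer before applying your mismatch cutoff. From the strand that reads the same as the spacer, take about ten bases on each side. Collapse redundant targets so that a heavily sequenced phage cannot dominate, and make separate upstream and downstream logos.

Expect the motif to touch the protospacer's 5′ end. With only twelve spacers, count how many actually contribute, because you need several independent ones. Call the result a prediction until you have tested it by plasmid interference.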